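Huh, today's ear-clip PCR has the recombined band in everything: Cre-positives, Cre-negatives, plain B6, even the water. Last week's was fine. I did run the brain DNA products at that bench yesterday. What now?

This is almost certainly carryover from yesterday's brain PCR products, which contain huge amounts of the recombined amplicon. With a band in the water, none of today's calls can be trusted, so hold any culling or pairing that depends on them.

Discard the open water, working primers, master mix, tips and tubes. Wipe the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, then rinse with water. Ethanol won't destroy DNA. Whichever pipette loaded the gel is the prime suspect, so reserve it for products from now on.

Set up somewhere else with clean pipettes, filter tips and fresh reagents. Run three waters, an old B6 extract, today's B6 extract and a known positive, added last. If only the positive gives the recombined band, rerun your samples. If today's B6 does too, the extracts are contaminated and you need fresh tissue, processed alongside an extraction blank. If the waters still amplify, reorder the primers, since the stocks may be affected. Should it persist, move one primer outside the old amplicon so that the contaminant cannot amplify.

Afterwards, keep setup and gel work apart, and freeze single-use reagent aliquots. If a particular mouse still shows the band once the controls are clean, consider germline or ectopic recombination before using it.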